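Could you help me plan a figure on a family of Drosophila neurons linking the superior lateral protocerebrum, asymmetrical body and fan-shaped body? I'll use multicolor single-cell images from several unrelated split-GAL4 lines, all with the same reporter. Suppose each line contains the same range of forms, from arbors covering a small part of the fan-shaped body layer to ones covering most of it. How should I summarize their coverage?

Cells imaged from one driver line share any distortion that line introduces, so what matters is whether a shape also appears elsewhere. A partial arbor confined to one line deserves caution. There is a split-GAL4 line in which many fan-shaped body arbors reportedly end early, while the same types reach their full extent with other drivers.

In your case, unrelated lines contain the same range of forms, so you already have independent confirmation. Wide variation in layer coverage is also known in at least one family connecting the asymmetrical body to the fan-shaped body. You can go straight to describing it.

For each well-isolated cell, divide arbor width by layer width and note where along the layer the arbor lies. Plot every cell, marking its line and brain, and give the number of examples. Show the whole distribution, because an average would hide the variety. Add representative images of narrow, intermediate and broad forms.

Keep the short arbors in the dataset, and present the range as natural variation within this family.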